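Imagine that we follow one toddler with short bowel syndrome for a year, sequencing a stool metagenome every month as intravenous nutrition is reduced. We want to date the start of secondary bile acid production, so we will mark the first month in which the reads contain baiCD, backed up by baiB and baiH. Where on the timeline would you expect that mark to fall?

It will probably fall on month one, whether or not production has begun. In these children, those three genes, along with baiA and baiF, appear even when secondary bile acids are nearly absent. So plot each gene against measured bile acids, including months without production. Try baiE first, with baiG and baiI as optional support. Search with diverse references, because narrow ones miss carriers, and simply relaxing thresholds can admit baiE lookalikes from outside complete operons. If baiE follows the chemistry, use it to date the onset.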